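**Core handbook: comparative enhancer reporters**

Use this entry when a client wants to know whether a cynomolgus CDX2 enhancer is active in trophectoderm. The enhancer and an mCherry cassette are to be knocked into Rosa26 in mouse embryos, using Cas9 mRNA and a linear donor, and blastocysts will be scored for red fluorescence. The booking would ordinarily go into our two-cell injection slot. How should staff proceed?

1. Keep the two-cell booking. Injecting after cleavage sharply reduces knock-in yield in cynomolgus embryos, but these embryos are mouse, in which two-cell injection beats zygote injection. The enhancer's origin does not change that.
2. Prepare the core's standard mouse knock-in mix, because this is an ordinary mouse insertion.
3. Inject both blastomeres at the two-cell stage, so that each has a chance to acquire the cassette.
4. Culture as usual and score red fluorescence at the blastocyst stage, when the trophectoderm has formed.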